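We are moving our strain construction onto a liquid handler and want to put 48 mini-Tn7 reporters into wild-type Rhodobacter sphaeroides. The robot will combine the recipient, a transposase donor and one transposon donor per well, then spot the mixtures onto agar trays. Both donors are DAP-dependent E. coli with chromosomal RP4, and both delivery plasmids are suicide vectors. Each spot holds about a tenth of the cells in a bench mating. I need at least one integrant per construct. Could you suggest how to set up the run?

Most people would simply miniaturize the three-strain mating. In this host it can yield nothing even at full scale, and smaller spots lower the odds further.

Add a fourth strain to every well, a DAP auxotroph carrying the helper pEVS104. It improves recovery despite the donors' own RP4, for unknown reasons. With washed cultures at OD600 3, start with recipient, transposase donor, transposon donor and helper at 5:1:2:2 by volume. Concentrate the cells, mate on DAP agar at 30°C for four hours or overnight, and select on Sistrom's medium with antibiotic and no DAP.

Because your spots are small, also prepare a recipient constitutively expressing tnsABCD from a pBBR1 plasmid. Grow it under selection before mating in the transposons. This should raise yields substantially. Afterwards, grow integrants unselected for a day and patch twenty each for plasmid loss.

The evidence is limited, so pilot a few wells. Divide resistant CFU by total recipient CFU, then multiply by recipients plated per spot to predict colonies. Confirm each final junction by PCR.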